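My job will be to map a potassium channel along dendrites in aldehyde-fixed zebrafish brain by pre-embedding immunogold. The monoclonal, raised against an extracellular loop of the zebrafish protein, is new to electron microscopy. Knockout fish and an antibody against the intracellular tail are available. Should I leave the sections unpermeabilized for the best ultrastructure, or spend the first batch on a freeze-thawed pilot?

The usual worry with fish is species cross-reactivity, but this antibody was raised against the fish protein itself.

What bothers me more is that I'd be choosing which compartment to make accessible on the strength of an immunogen. Where a sequence sits in a diagram is no guarantee of where its antibody will label after fixation. And a preparation that restricts access to the other side gives me little chance of discovering the difference.

If this monoclonal labels from within, intact membranes could leave me with sparse gold. I might call the dendrites channel-poor, or throw out a useful antibody.

There is a precedent. K57/1, raised against an extracellular loop of Kv4.2, specifically labels the cytoplasmic side in aldehyde-fixed rodent amygdala. It is one antibody, and the cause is unknown, so I can't predict that mine will follow it. It does mean I have to establish the side for myself.

I'll run the pilot, cryoprotecting in sucrose and freeze-thawing, with the tail antibody on adjacent sections. I'll score both sides wherever the membrane is cut squarely, comparing side and distribution between antibodies. Peroxidase labeling will give me a second view of the compartment, free of the problem of grain size. Knockout sections will go through every step too. If inner label matches the tail antibody and is absent from the knockout, I'll accept it, keep the permeabilization, and write my counting rule around that side.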